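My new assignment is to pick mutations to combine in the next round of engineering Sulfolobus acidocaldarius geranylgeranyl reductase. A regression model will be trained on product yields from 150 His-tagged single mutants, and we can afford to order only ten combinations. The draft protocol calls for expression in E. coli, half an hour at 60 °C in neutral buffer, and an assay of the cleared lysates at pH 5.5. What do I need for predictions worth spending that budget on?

I should collect the training data with enzyme purified by metal affinity, without heating. Heated preparations of this reductase largely precipitate at pH 5.5, so a low yield could reflect lost enzyme as well as poor catalysis. The model could not distinguish them, and I might order the wrong ten combinations.

The precipitation was only noted in passing, and its cause is unsettled. I can see it for myself by holding acidified and equally diluted neutral aliquots under assay conditions, spinning them and comparing the fractions on a gel. The unheated affinity preparation is known to be active and to stay soluble at pH 5.5.

For each mutant, I will filter the lysate from 1 mL of culture, bind it to a 20 µL cobalt tip in five pipetting rounds and wash. Elution takes 80 µL of 10 mM PBS at pH 7.4 with 25 mM EDTA and 50 mM NaCl. I will measure the protein, acidify and assay, and fit the model only to yields from those eluates.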